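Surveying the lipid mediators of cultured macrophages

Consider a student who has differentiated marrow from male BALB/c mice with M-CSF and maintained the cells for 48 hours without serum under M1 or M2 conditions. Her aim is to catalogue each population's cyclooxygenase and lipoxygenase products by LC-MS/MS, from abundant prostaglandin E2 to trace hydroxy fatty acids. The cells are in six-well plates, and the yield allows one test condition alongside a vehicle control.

Stimulate the cells for 3 hours at 37 °C with 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium. This choice largely determines how complete the catalogue will be. The traditional alternative, a 15-minute exposure to 2.5 µM A23187, transfers unreliably from human and peritoneal macrophages. In marrow-derived mouse cells it can release substantially less COX and 5-, 12- and 15-LOX product, so trace compounds are missed.

In practice, each well receives 15 µL from a single batch in 1.5 mL PBS containing 1 mM calcium chloride. Vehicle wells receive uninoculated broth, and a blank contains stimulus but no cells. Supernatants are mixed with 3 mL ice-cold methanol containing deuterated standards, stored for over 2 hours at −20 °C, centrifuged, acidified and extracted on C18.

These conditions are a working default, since findings are mixed across laboratories and the benefit may partly reflect incubation time. Validate them by calculating the protein-normalised ratio of stimulated to vehicle amounts for each class and examining viability. Weak induction or cell loss calls for titration of dose and duration.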